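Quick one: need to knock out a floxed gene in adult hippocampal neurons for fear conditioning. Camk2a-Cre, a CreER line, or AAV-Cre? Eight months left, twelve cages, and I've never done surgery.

I'd use AAV-Cre, assuming you already have homozygous floxed mice. It gives adult, hippocampal deletion without crosses. Either Cre line needs two generations plus ageing, consuming most of your time and cages, and Camk2a drivers also hit cortex and amygdala, confounding fear conditioning.

Inject AAV9-CaMKII-Cre-GFP bilaterally into dorsal hippocampus, about 300 to 500 nl per side at roughly 10^12 vg/ml, with GFP-only virus in littermates. Allow three to four weeks before testing, plan on 12 to 15 per group, and check targeting in every brain.

Start the protocol approval and training now, practise with dye, and pilot the dose, since excess Cre is toxic. Better still, ask a core or experienced colleague to inject. Camk2a-CreERT2 is the fallback if it's already on your floxed background.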